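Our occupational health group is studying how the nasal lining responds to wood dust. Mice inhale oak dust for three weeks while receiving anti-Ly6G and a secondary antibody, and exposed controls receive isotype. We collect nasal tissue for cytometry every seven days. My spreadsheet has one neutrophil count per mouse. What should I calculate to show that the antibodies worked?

Each count adds together Siglec-F+ and Siglec-F− neutrophils. Prolonged treatment may remove the positive cells more consistently, so the sum conceals what your mice actually lack.

Identify extravascular neutrophils by intracellular Ly6G, because injected antibody masks surface staining, and separate them by Siglec-F. At every harvest, report each subset's absolute count and percent loss, 100 × (1 − treated mean / same-day isotype mean), with a confidence interval. Judge success for each separately.

Findings differ among laboratories, so use those comparisons to check whether any imbalance occurs with dust.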